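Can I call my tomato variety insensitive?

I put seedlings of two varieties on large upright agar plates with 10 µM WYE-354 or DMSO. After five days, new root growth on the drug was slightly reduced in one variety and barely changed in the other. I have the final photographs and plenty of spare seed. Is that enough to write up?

Best answer: Calling it insensitive now could mistake a brief, strong response for a weak one. A root slowed by half for one day out of five loses only about a tenth of its growth, which is easily lost in the scatter.

In Arabidopsis on agar, inhibition by WYE-354 or rapamycin at this dose can wear off in a day or two, perhaps because they come out of solution. The evidence is slim and may not carry over to tomato, and your final photographs cannot settle it.

Use the spare seed. Tick off each tip's position on the plastic at transfer, then at the same hour daily. Measure the segments and work out, separately for each variety and day, mean segment length on drug divided by mean segment length on DMSO. Use replicate plates for error bars.

A ratio that starts low and approaches 1 means the effect faded. In that case, compare the varieties over an identical early interval while both could still respond, and show the whole curve. If the ratios stay level, your five-day comparison stands.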